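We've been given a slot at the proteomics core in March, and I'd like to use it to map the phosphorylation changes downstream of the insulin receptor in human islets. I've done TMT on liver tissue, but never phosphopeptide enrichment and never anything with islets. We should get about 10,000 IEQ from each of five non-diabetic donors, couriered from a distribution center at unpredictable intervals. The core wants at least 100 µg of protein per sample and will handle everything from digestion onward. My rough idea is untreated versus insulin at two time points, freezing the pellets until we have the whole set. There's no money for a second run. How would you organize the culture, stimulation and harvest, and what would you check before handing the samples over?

First confirm that insulin raises phospho-Akt in donor one. Shipped human islets can be insulin resistant, partly through mTOR/S6K1 feedback, though this varies between labs.

If they respond, I'd run vehicle and 10 nM insulin for 10 and 30 minutes, staggered to harvest together, at about 3,000 IEQ each. Fifteen samples fit one TMTpro set.

- Rest each shipment for 48 hours in 5.5 mM glucose.
- Starve for two hours in serum-free 2.8 mM glucose, then wash before stimulating, because secreted insulin can mask the response.
- Wash quickly in cold, albumin-free PBS with phosphatase inhibitors, snap-freeze, and store at −80°C. Lyse everything together in the core's buffer.
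- Check protein yield and phospho-Akt in spare aliquots from every donor before submission.

If the response is weak, try diazoxide during starvation or 100 nM insulin, which also activates IGF-1 receptors but may not overcome feedback. Also pilot 90 minutes of insulin with 10 to 50 µM MSDC-0160 to damp mTOR. It alters phosphorylation itself, so if adopted, include it in every arm. Ask the core to reserve unenriched peptide for normalization.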